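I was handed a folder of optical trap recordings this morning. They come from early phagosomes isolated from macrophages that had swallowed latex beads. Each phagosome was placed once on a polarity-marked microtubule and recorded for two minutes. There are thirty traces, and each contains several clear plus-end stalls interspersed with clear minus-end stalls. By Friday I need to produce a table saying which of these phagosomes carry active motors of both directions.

A trapped cargo can only pull with the motors on the small part of its surface that reaches the microtubule. That matters when a single placement gives stalls all in one direction, since an opposing motor could be sitting out of reach. For such a cargo I would have to lift it, let it tumble with the trap off, and test it again before saying what it lacks.

Do I have any traces like that? No, every one already has clear stalls toward both ends. Both kinds of motor were within reach, and exposing another side could not undo that evidence. One placement answers the question, so I have no reason to request new recordings.

I will score them in the ordinary way. For each trace I will confirm the microtubule's polarity, apply our usual stall criteria, list the plus-end and minus-end counts, and enter the phagosome as carrying both activities. The caption will say that each of the thirty pulled in both directions during one recording.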